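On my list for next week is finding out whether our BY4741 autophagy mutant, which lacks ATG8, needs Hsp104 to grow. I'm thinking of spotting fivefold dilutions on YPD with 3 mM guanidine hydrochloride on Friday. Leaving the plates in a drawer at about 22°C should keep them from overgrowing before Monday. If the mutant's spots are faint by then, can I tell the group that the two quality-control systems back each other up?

I need to grow these plates at 30°C, even though that spoils my weekend schedule. The drawer would do more than slow things down. At about 22°C, 3 mM guanidine inhibits wild-type BY4741 on rich agar, to the point that colonies may never form. At 30°C it grows almost as usual. Faint spots on Monday would give me no grounds for blaming the missing ATG8 or a need for Hsp104.

I also need proper comparisons. I'll dissolve the drug in water and pour YPD with and without 3 mM, then put the same fivefold series of parent and mutant on each. With the plates incubated together, I can see how much each strain loses relative to its untreated self. I expect the parent to lose very little. A much larger loss in the mutant would be worth pursuing by deleting HSP104 in that background, which is the evidence I'd want before telling the group about a backup role.

I'll spot on Tuesday, put both plates at 30°C, and photograph them on Thursday.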